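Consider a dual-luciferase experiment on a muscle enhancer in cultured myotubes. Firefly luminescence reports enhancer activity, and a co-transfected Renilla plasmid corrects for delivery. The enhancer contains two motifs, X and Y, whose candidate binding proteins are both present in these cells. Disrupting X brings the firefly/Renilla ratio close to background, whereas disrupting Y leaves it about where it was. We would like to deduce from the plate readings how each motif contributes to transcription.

Start with a simple model of the readings. Let L be the output with neither motif working. Let X multiply output by an activation factor a, and let unopposed repression through Y remove a fraction r. Finally, let X block a fraction p of that repression. The normalized outputs are then:

- Wild type: W = La[1 − r(1 − p)]
- Y mutant: MY = La
- X mutant: MX = L(1 − r)
- Double mutant: MXY = L

If X only activates and Y is inert, a is large and r = 0. Then MY = W and MX is tiny. If X only blocks a strong repressor, a = 1, p = 1 and r is nearly 1. Again MY = W and MX is tiny. The three existing constructs cannot separate these explanations. Nor can depleting X's protein, which lowers output under both.

The double mutant separates them, because MXY stays low in the first case and returns to W in the second. The procedure follows from this.

First, build the double, sparing overlapping sites, and measure all four constructs together in replicate, normalized to Renilla.

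Second, compute the effect of losing Y in both backgrounds:

MY − W = Lar(1 − p)

MXY − MX = Lr

Third, compare them. Complete blocking erases the first difference however strong the repressor is, while leaving the second positive. That pattern indicates counter-repression, even if the first difference is slightly negative in practice, and X may still activate too. Two positive differences fit ordinary repression opposing activation. No rescue leaves X a plausible activator or a blocker of some untested repressor. Without MXY, assign neither role.

Fourth, overexpress Y's candidate protein with each construct and compare with empty vector. It should suppress any remaining output from the X mutant and spare the double. Repression without Y is probably indirect.

The model illustrates the logic without establishing a mechanism, and experimental evidence for the arrangement is narrow. Conclusions belong to the motifs until the proteins are independently identified.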